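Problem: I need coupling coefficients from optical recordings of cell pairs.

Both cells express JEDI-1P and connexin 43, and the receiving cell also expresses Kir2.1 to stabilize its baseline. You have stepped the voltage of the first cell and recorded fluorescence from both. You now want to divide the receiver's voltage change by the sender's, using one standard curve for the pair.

A shared curve can misreport coupling. Kir2.1 acts on JEDI-1P itself, cutting its response by roughly a quarter and displacing its midpoint toward positive voltages. This requires no current and varies with expression, so neither series-resistance compensation nor a fixed multiplier repairs it.

Clamp isolated senders and receivers from −120 to +80 mV, matching Kir2.1 expression to your pairs. Convert each cell's signal with the appropriate curve before dividing. For future recordings, substitute Kir2.2, adjust its dose against resting potential, and confirm that it barely changes the curve.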